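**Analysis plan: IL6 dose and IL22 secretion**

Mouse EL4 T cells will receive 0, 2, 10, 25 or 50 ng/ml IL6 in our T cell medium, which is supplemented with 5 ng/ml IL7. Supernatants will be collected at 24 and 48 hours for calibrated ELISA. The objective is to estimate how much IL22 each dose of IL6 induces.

The titration will be run on washed cells both with and without IL7. Although IL7 alone induces no IL22 in EL4 cells, it increases the response to 10 ng/ml IL6, so subtracting the zero-dose well would overstate what IL6 achieves unaided. We will express IL22 per viable cell, subtract each arm's own zero-dose value, and compare the arms dose by dose. The 50 ng/ml wells will serve as positive controls. Wherever IL7 enlarges the effect, we will report both values, taking the IL7-free curve as the response to IL6 alone.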